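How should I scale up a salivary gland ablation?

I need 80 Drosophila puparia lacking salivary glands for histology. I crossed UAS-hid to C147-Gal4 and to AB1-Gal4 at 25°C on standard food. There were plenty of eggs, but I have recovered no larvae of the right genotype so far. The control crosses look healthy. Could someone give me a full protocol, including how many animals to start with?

Bigger crosses are unlikely to help. Both your drivers, along with T155 and 34B, are lethal with hid. Gland loss itself is survivable on soft food, so the suspected cause is expression in other organs.

1. Switch to GawB-derived hsp70-Gal4, used without heat shock. This is the change that matters most. It is constitutively expressed in larval salivary glands, possibly through a cryptic enhancer in the vector. A third-chromosome insertion is suitable, but read the construct description, because other heat-shock drivers may differ.
2. Test it against UAS-nuclear-GFP at your rearing temperature. First, second and third instars should fluoresce only in the glands.
3. Mate the driver to flies carrying both UAS-hid and UAS-nuclear-GFP. Run a reporter-only cross alongside.
4. Use 25°C from egg laying until pupariation, and stay below 30°C during transport and sorting too. Heat stress can activate Gal4 across the body. Reporter expression is still restricted at 29°C, but there is little room for drift. Gal80ts shifts to 30°C or higher and protocols requiring heat shock are incompatible.
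5. Mix approximately equal parts dry yeast and water, serve it fresh, and keep it moist. The larvae are losing an organ thought to lubricate their food.
6. Inspect the survivors. Glands should be conspicuous in controls and undetectable with hid. Green nuclei in other tissues signal unwanted induction.
7. Run a pilot and calculate p, the fraction of hatchlings of the right genotype that pupariate. Start with at least 80/p, substituting the lower confidence limit for p. If that limit were 0.25, you would need 320 hatchlings.

The evidence is only qualitative. Survival, developmental delay and the moment of gland loss are unsettled, so check the stages you care about. Survivors could also have lost dispensable cells elsewhere. If you try another driver, require both missing glands and survival on soft food, and drop it if every larva dies.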